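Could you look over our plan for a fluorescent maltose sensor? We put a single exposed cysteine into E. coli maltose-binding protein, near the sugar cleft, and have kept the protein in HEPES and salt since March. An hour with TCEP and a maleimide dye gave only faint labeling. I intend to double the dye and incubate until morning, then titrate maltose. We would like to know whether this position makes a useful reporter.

Maleimides label free thiols quickly and amines slowly, so forcing a weak reaction can put dye on lysines. That protein might even respond to maltose while telling you nothing about your chosen position.

Your cysteine may be tied up in a disulfide dimer that TCEP has not opened. This does not happen with every protein, so check yours first. Run untreated, TCEP-treated and DTT-treated aliquots on nonreducing SDS-PAGE, starting with 10 mM DTT for 30 minutes at room temperature. Adjust the treatment until any band at twice the monomer mass is essentially gone.

Reduce the batch that way and desalt it well, because DTT consumes the dye. Label straight away with a fivefold molar excess for two hours at room temperature near pH 7.4, then remove unreacted dye. Aim for about one dye per protein, with almost none on a cysteine-free control. If labeling stays faint, recheck reduction and desalting.

Before titrating, analyze a tryptic digest by tandem mass spectrometry, allowing intact and hydrolyzed adducts on cysteine, lysine and the amino terminus. Only cysteine should be modified.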